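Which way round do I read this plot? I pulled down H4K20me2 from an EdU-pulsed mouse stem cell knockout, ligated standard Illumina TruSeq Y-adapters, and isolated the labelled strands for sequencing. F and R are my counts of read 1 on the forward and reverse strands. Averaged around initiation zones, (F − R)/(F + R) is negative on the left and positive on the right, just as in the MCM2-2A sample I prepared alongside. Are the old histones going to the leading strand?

Best answer: Yes, they favour the leading strand. The score needs multiplying by −1 when read 1 represents the complement of the nascent strand, as is reported for SCAR-seq libraries made with IDT xGen UDI-UMI adapters. You used standard TruSeq adapters, for which read 1 should match the nascent strand, so keep (F − R)/(F + R). Negative on the left and positive on the right then means leading-strand bias. Your MCM2-2A sample is known to have that bias and shows that shape, which confirms your reading.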